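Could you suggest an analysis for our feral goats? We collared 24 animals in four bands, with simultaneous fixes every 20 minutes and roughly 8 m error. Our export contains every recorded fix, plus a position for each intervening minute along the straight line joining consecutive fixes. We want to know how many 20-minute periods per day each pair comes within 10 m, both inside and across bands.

You can count directly from that export. Filling gaps can reduce contact rates among companions when each track is smoothed separately and shifted off its fixes by something like the contact distance. Your lines pass through simultaneous fixes, so every observed contact survives and no pair's count can fall.

Calculate each pair's separation every minute. Mark a period if any minute, including the fix itself, is within 10 m, and divide marked periods by days tracked together. Then summarise by band, remembering that meetings between fixes are estimates because goats do not walk straight.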